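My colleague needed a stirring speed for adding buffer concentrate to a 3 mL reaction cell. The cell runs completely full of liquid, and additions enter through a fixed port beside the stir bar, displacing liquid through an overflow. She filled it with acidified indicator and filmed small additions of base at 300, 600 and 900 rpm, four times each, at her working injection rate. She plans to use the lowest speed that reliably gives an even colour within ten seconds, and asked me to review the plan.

A comparison of speeds alone can mislead when drops fall into a few millilitres of stirred liquid. There, a few centimetres of fall can shorten mixing as much as doubling the speed, or more, although the gain may disappear with weak stirring. Height and speed then have to be tested together.

Her cell, however, is full, and its feed enters through a fixed submerged port. Nothing falls through air, so there is no fall height to vary. With the injection rate and volume held at their working values, stirrer speed is the right variable, and her plan is sound.

She should go ahead and calculate the standard deviation of normalised green intensity in a fixed region of each frame, then time its 95% approach to the average of the last ten frames. She can take the lowest speed whose times sit below ten seconds by a comfortable margin relative to their scatter. A final run with the real concentrate will show whether the indicator was a fair substitute.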